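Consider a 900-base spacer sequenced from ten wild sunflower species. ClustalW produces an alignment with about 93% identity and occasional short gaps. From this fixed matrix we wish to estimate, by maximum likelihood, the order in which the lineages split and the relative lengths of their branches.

Evolution produces substitutions and indels, sequencing returns ungapped strings, and an aligner guesses the columns. Gaps cost score, so nearby independent insertions can be merged even at high identity. An indel likelihood permitting one insertion per column must then adopt a false history. Hence its topological gain can vanish or reverse, making gaps as missing the default for splitting order. Its advantage on normalized branch scores can nevertheless persist, so judge lengths separately. This argument fixes no margin. To estimate yours, simulate, strip gaps, realign, and compare both methods with the generating trees.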